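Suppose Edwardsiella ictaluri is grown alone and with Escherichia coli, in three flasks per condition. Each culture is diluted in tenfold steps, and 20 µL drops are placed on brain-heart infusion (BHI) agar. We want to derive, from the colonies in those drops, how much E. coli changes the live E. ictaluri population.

Expected colonies equal N × v × p ÷ D, for live concentration N, drop volume v, colony-forming probability p and dilution factor D. Comparing cultures cancels p only if it is constant.

On plain BHI, however, E. ictaluri can form patches, probably because surviving peroxide requires neighbours. Then p depends on crowding and on catalase-positive E. coli.

Therefore, supplement every plate with 100 U/mL bovine liver catalase, added at 45–50 °C, to restore isolated colonies. Measure selective media against this agar, since plain BHI may also lower p. Evidence covers one strain, so verify that counts scale with 1/D.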